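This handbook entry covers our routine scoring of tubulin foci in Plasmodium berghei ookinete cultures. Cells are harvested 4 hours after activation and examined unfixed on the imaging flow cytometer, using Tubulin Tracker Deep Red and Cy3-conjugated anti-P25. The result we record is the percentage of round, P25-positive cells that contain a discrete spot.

1. Stain directly, because 4-hour cells admit the dye. Lysophosphatidylcholine pretreatment is for 24-hour ookinetes, which otherwise remain largely unlabeled.
2. Incubate with the tracker at 1:2000 and anti-P25 for 45 minutes at room temperature to allow binding.
3. Gate on P25 and shape before counting spots, so that negative cells stay in the denominator. This population includes both females and zygotes.
4. Confirm that a wild-type control shows foci, because findings on uptake are limited and inconsistent across labs.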